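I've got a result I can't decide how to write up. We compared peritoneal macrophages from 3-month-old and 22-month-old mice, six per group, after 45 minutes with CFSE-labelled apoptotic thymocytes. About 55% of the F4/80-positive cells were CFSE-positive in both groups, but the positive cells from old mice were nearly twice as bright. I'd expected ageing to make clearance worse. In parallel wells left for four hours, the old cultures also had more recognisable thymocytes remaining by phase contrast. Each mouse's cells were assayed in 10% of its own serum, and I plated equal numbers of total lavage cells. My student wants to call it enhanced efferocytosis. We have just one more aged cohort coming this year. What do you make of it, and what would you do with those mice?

I wouldn't call it enhanced efferocytosis. Brighter cells could have eaten more or digested less, and the four-hour leftovers favour slower digestion. Bound thymocytes, serum differences and unequal macrophage numbers could also contribute. For now, report a similar percentage positive with higher CFSE per positive cell.

Use the cohort for a pulse-chase. Plate equal macrophage numbers in one pooled serum, feed five thymocytes per macrophage for 30 minutes, wash, and image at 0, 1, 2 and 4 hours. Count internal corpses, excluding outside ones with anti-CD90 before permeabilising. More at time zero means greater uptake, while slower fractional loss means impaired digestion.

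If cells allow, cross young and old serum, and add pHrodo to assess acidification. Pilot everything on young mice first.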